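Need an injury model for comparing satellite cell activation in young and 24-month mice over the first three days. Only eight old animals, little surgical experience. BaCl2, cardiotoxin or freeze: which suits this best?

I'd use BaCl2. It needs only an injection through the skin, is cheap and consistent, and leaves surviving satellite cells throughout the injured area. Give 10 µL of 1.2% in sterile saline along the TA with a microsyringe and 30 gauge needle, under isoflurane with analgesia and warming. The usual 50 µL kills more satellite cells and delays the survivors' division, which you can't afford in a three-day window. Measure the dose carefully, as barium is systemically toxic.

- Cardiotoxin at 10 µM is just as easy and is better if your old mice are frail or you need to match earlier work. Keep its volume small too. Potency varies, so use one lot.
- Freeze injury needs surgery and kills nearly all cells in the frozen zone, so it is better for studying repopulation.

With eight old mice, I'd use two time points of four, around 40 hours for cell cycle entry and 72 hours for expansion, with sex-matched young mice alongside. Give EdU two hours before collection and stain sections for Pax7, MyoD and EdU. Score damaged regions at several levels, as small volumes can leave uninjured patches. Report the fraction activated as well as counts, because old muscle starts with fewer satellite cells and the injury itself kills many, perhaps not equally at both ages.

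The opposite TA is a useful reference, although its cells are partly alerted by the injury. Practise with dye on cadavers, then pilot everything in young mice before using an old one.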